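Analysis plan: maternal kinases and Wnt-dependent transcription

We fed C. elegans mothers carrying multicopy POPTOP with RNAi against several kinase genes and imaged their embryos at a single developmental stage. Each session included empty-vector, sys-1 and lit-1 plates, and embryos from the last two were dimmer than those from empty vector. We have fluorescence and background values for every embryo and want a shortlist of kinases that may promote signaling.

POPTOP's direction can mislead in the L4 somatic gonad, where it can rise with nuclear POP-1 and losing the activator LIT-1 brightens it. Classification there requires POP-1 localization and cell fate. Our samples are embryos, and reducing lit-1 dims them, so the conventional interpretation applies.

We will subtract background, divide by the same-session empty-vector mean, and shortlist kinases as candidate activators when knockdown lowers fluorescence beyond control variation. Because laboratories report mixed behavior for this reporter, the analyst should confirm that the existing lit-1 control falls below 1 in each session.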